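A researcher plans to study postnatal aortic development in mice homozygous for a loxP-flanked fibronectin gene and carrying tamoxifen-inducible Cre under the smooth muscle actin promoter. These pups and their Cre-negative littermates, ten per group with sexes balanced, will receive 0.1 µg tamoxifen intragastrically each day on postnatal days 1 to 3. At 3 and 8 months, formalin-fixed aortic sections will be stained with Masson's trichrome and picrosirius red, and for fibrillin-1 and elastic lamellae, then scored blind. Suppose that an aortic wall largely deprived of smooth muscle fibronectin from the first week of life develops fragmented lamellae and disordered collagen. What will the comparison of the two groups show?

Your comparison depends on the tamoxifen actually removing fibronectin from most aortic smooth muscle cells, so I would check the dose first. A newborn pup weighs roughly 1.5–2 g, which makes 0.1 µg about 0.05–0.07 mg/kg. Neonatal induction normally uses around 50–100 µg per day, so you would be giving about a thousandth of the usual amount. This looks like a slip between micrograms and milligrams.

Three days of treatment is adequate at a proper dose, because excision is permanent and inherited by daughter cells. At this dose, however, I would expect recombination in only a small minority of cells, perhaps little above background leak, and each cell must lose both alleles. Fibronectin is secreted, so intact neighbours will supply the matrix around the few null cells, with some additional contribution from plasma. Your phenotype requires a wall largely deprived of the protein, and waiting eight months will not produce that.

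The other materials are unlikely to change the outcome. Tamoxifen acts on oestrogen receptors, but this amount is tiny and both groups receive it, along with the same vehicle and handling. Formalin can mask fibrillin-1 epitopes and may call for antigen retrieval, but it preserves lamellae and collagen well enough to show real fragmentation or disorder.

As written, the two groups will most likely look essentially the same at both 3 and 8 months, with intact lamellae and normal collagen and fibrillin-1. That would be a false negative caused by failed induction. Correct the dose to about 0.1 mg daily on days 1 to 3, for example 50 µL of 2 mg/mL in oil, and confirm recombination and fibronectin loss in the aortic media of a few pups before ageing the cohort. With efficient deletion, the Cre-positive mice should then show the fragmented lamellae and disordered collagen.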